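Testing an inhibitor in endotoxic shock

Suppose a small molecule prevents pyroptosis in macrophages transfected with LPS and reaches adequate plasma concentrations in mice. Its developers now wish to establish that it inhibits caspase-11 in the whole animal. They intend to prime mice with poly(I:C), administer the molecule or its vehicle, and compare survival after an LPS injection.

A survival assay responds to blockade of any step required for death. Poly(I:C) removes the need for TLR4 in inducing caspase-11, yet the receptor can remain essential to lethality at moderate LPS doses. Conditions that spare most *Casp11*−/− mice may therefore make a TLR4 antagonist look like the desired inhibitor.

Calibrate against *Tlr4*−/− animals instead, running wild-type and *Casp11*−/− groups beside them. Inject 10 mg/kg poly(I:C) intraperitoneally, wait seven hours, and give ultrapure *E. coli* O111:B4 LPS at doses near 25 mg/kg. This guide value derives from a single colony and needs checking with each LPS lot. Dilute in PBS, since the insulin in Opti-MEM promotes a TLR4-dependent hypoglycemic shock. Observe for more than 48 hours.

The working dose is the lowest at which *Tlr4*−/− mice reliably reach humane endpoints. *Casp11*−/− mice must retain some advantage, although typically only a minority survive. Where these conditions cannot both be met, another readout is required.

Then demonstrate drug protection in both wild-type and TLR4-deficient animals, and confirm the target biochemically.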